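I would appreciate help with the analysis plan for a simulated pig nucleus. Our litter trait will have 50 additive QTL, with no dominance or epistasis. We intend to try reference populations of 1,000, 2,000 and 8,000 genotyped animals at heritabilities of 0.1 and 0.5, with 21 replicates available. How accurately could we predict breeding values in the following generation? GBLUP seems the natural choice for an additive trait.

Add a tuned random forest, because GBLUP alone will cost you accuracy. With about 50 QTL, the forest is more accurate even though every effect is additive. Expect its advantage to be greatest with 1,000 or 2,000 animals at heritability 0.1. QTL number largely decides the ranking, and the lead is gone at 100.

Nest the smaller reference sets within the largest, and cross them with both heritabilities. Reserve one replicate for tuning the forest, including the number of markers tried per split and the minimum leaf size. Fit every model to the same remaining 20 replicates. Include BayesB, since a sparse linear model might do as well or better.

In each scenario, correlate predictions with the following generation's true breeding values. Subtract GBLUP's accuracy within each replicate, and report the mean difference with its standard error, which is the standard deviation of the differences divided by √20.

Also regress true on predicted values. Forest predictions are compressed, so expect slopes above one, and rescale wherever magnitude matters. Use the forest for your main accuracy estimates, or BayesB if it matches it.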